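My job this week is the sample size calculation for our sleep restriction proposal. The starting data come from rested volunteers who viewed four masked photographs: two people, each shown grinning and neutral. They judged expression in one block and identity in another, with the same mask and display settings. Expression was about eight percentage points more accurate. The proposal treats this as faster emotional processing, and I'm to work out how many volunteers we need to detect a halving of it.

Everything rests on what those eight points are. Bright teeth might survive the mask while neutral faces disappear. Someone answering "neutral" to an empty-looking screen would gain on expression and gain nothing on identity.

Could that be big enough? The gain is (c − 0.5)(b − a)/2, with a and b the probabilities of seeing neutral and grinning faces, and c the proportion of unseen trials called neutral. Supposing a = 0.4, b = 0.8 and c = 0.9, I get the entire eight points. I could be powering a study of how tiredness changes guessing.

So I need a face/no-face pilot first, half blanks, across mask delays. I'll compute d′ = z(hit rate) − z(false-alarm rate) for every volunteer and photograph, and compare them at middling delays. Then I'll adjust each photograph's contrast and retest until the possible gain is well below the four-point change we're after.

After that I'll rerun both judgements and base the sample size on the new gap and its variability. Matching is still an unproven fix, so the proposal will include detection blocks in both sleep conditions.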